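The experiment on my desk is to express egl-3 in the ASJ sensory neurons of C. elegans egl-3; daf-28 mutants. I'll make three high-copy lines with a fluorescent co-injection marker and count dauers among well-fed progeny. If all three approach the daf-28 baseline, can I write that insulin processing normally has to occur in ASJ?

Only one source is being tried, and its product enters the export machinery. When a protein can escape its cell, many sources may serve equally well, and whichever is tested first looks special. ASJ might just be providing EGL-3 for other cells' precursors. I'd then be naming an essential neuron pair that the worm could do without for this purpose.

A convertase can sometimes rescue from cells that don't detectably make its substrates, possibly by secretion. Even intestine can match neurons in the dauer assay. I can't assume it here, since evidence is sparse and other labs get sharply cell-specific rescue of other phenotypes, for unknown reasons.

So I'll add another neuron class, intestine and muscle, score each against non-transgenic siblings, and compare expression before ranking them. I'll repeat the ASJ rescue at single copy and delete endogenous egl-3 only in ASJ in daf-28 animals. Unless that deletion raises dauers, I'll write only that ASJ expression is sufficient.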